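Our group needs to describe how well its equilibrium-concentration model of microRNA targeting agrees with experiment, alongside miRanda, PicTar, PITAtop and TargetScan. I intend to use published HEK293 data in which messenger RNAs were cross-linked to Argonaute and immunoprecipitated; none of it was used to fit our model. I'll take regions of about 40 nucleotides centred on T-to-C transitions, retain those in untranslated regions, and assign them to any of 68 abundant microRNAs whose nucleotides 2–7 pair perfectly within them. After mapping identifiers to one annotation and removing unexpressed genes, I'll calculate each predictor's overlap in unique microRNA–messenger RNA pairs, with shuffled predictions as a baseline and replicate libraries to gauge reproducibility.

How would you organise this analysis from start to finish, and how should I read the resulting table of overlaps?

Greater overlap above the shuffled baseline means better agreement with Argonaute binding. Fix the annotation and expressed gene set first, then call regions in each library, assign seeds and collapse duplicate pairs, grouping microRNAs with identical seeds. Restrict every predictor to those same microRNAs and genes. Shuffle while preserving prediction counts and, approximately, UTR lengths. Tabulate predictions made, pairs shared, the fraction of predictions supported, the fraction of experimental pairs recovered and enrichment over shuffling, with intervals from bootstrapping genes.

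Could a six-nucleotide seed spoil this? Roughly 35 positions times 68 seeds, divided by 4,096, gives 0.6 chance matches per region, or fewer given shared seeds, so some assignments will be wrong. However, these regions already have evidence of Argonaute contact, every predictor faces the same reference, and the shuffles estimate background overlap. Wrong assignments mainly dilute recovery for everyone. Requiring seven nucleotides would discard real six-nucleotide sites and favour tools built on that stricter rule.

Keep your definition and read the table comparatively. High recovery with a low supported fraction indicates a permissive predictor, while the reverse indicates a selective one. Replicate overlap shows roughly how much agreement the experiment permits, and unsupported predictions are not necessarily false. If your model matches the others' enrichment and recovery at similar list sizes, it agrees with this experiment as well as they do.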